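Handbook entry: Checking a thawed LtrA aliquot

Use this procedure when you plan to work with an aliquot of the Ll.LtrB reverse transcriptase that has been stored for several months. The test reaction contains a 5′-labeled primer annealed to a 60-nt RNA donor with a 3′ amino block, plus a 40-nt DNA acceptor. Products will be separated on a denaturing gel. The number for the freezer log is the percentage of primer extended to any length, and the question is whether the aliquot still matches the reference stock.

Ordinary gel quantification is right for this test. Band identity becomes a concern when signal near 100 nt is credited to switching onto the acceptor, because LtrA can also jump to a second donor despite the amino block and make cDNAs of similar size. The log counts every extended primer, whichever templates were copied, so those cDNAs belong in the total.

1. Set up the aliquot and the reference stock with the same master mix and incubation time, so that only the enzyme differs.
2. Include a sample without enzyme, which marks the position of unextended primer.
3. Run all samples on one gel and image below saturation, so that intensity stays proportional to the amount of label.
4. Subtract the gel background and sum everything above the primer band, since each labeled molecule counts once regardless of length.
5. Calculate percent extension as 100 × extended signal / (extended signal + unextended primer signal).

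Enter that percentage in the log, and use the aliquot if it matches the reference within normal replicate variation.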